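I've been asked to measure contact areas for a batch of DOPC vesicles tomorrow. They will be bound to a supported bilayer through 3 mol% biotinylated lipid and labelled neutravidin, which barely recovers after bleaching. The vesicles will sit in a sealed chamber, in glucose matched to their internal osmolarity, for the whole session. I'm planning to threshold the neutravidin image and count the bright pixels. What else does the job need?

Bright area stands for contact area, so I ask whether anything will rearrange the patch while I measure it. A hyperosmotic shock would: it opens blisters that shove even seemingly immobile neutravidin aside and leave dark holes. My bath is osmotically matched, though, and the seal keeps it from concentrating by evaporation. Nothing will be driving water out of the vesicles into the contact.

The ordinary measurement is therefore right. I'll subtract background, apply one threshold rule to every vesicle, multiply the pixel counts by the area per pixel, and hand over the table.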